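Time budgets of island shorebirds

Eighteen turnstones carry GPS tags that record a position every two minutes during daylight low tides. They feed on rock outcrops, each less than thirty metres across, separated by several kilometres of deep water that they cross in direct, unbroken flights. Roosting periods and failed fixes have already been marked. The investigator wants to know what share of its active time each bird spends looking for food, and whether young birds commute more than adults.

Fit the usual two-state hidden Markov model, pooled across birds. Hold roosting and unreliable intervals as known states, use gamma step lengths and wrapped Cauchy turning angles with mean zero, and keep the best fit from about 25 random starts.

Two states can mislead when animals search both tightly within patches and loosely around them. Some loose searching is then counted as transit, by different amounts in different animals, and budgets should first be compared with those from a model containing focused search, broad search and transit.

These turnstones have nowhere to search loosely. A bird is either confined to a tiny outcrop or flying straight over water, so a second search state would have nothing to describe.

Decode the tracks and make the routine check that crossings are labelled transit and outcrop visits search. Divide each bird's search intervals by its search and transit intervals combined, then compare age groups with birds as the replicates. Describe search as putative foraging, because positions alone do not show feeding.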